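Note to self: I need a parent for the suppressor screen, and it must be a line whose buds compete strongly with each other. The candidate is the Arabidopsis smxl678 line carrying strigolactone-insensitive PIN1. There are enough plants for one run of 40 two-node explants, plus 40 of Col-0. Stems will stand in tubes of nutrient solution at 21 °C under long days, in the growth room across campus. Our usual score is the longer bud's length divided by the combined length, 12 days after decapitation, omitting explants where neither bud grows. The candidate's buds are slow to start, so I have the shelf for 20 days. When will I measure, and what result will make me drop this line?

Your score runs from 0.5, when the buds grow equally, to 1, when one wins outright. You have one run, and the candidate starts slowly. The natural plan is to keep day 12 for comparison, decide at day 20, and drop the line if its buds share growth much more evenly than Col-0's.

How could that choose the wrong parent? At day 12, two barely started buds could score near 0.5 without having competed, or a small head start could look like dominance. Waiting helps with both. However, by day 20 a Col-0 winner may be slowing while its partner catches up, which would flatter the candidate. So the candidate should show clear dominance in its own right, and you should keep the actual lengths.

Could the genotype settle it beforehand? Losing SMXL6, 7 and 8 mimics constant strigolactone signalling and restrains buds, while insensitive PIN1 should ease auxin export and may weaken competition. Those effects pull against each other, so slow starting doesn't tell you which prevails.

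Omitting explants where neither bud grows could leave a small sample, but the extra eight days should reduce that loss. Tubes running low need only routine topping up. But if a Col-0 winner can slow and let its partner catch up, why couldn't the candidate's? Starting late says nothing about how long a branch keeps growing. Its leader might suppress the other bud completely, stop, and leave time for that bud to draw level by day 20. You would then score nearly 0.5 and discard just the parent you wanted.

Whether this line really behaves that way can't be worked out from its genotype. Still, two snapshots could easily miss the handover, because buds that took turns between visits look like buds that grew together. Only the second pattern indicates weak competition, so the extra walks across campus are worth making.

Measure both buds on every numbered explant of both genotypes each day through day 20. Plot top length against bottom length, joining successive days. A path along one axis shows dominance, even if it turns towards the diagonal once the leader stops, and counts in the line's favour. Drop the line only if its paths mostly follow the diagonal from the outset, clearly more often than Col-0's. A low final score alone should not disqualify it. I'm fairly confident this will identify weak competition in a single run.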